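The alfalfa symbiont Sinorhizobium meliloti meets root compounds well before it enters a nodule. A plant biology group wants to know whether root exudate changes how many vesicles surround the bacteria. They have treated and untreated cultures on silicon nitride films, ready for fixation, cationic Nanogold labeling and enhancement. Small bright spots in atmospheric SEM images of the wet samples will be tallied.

The only contrast agent here coats surfaces, yet the objects being tallied are tiny. Brightness comes mainly from heavy atoms scattering electrons back. At equal coverage, bound gold scales with area, so a vesicle one tenth of a cell's diameter carries roughly a hundredth as much, or less. This probably explains why gold shows cells while vesicles stay faint.

Since observed count = vesicles present × fraction detected, a small detected fraction pushes both conditions toward zero. Raising it requires metal in the lipid itself.

Therefore, after enhancement, bind osmium to membranes using 2% osmium tetroxide with 1.5% potassium ferricyanide in cacodylate-calcium buffer for 20 minutes. Amplify that deposit with 1% thiocarbohydrazide for 20 minutes and another 2% osmium treatment for 30. Add further scattering atoms through 2% uranyl acetate overnight at 4 °C and 0.4% lead citrate for 2 minutes. Use a hood and water washes throughout.

The detected fraction remains unknown, so test purified vesicles under both preparations, and stain exudate-containing medium alone to identify false spots.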